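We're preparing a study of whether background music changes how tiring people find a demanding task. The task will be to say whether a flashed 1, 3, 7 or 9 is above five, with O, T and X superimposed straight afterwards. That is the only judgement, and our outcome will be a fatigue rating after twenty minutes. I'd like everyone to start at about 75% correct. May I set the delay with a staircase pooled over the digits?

Yes. A mask can hide some digits better than others, which matters when you compare a judgement that groups the hard digits with one that splits them, or draw conclusions about awareness. You have one judgement and only need to set its overall difficulty, so average accuracy is the right target.

Mix the four digits equally and run a weighted staircase, shortening the delay by one step after a correct answer and lengthening it by three after an error. That aims at 75%. Confirm the level in a short block, then fix each person's delay and start.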